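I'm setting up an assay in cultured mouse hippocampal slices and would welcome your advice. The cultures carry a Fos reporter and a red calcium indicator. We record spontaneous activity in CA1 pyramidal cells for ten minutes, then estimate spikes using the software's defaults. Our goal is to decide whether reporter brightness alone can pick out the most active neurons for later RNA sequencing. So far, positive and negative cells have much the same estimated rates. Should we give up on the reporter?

Keep it for now, because the measurement you are judging it against may be biased. In acute slices, CA1 pyramidal cells that have induced Fos show less calcium signal for a given number of spikes than their neighbours, with little difference in transient kinetics or intrinsic electrophysiology. If your cultures behave likewise, the defaults probably overlook spikes in positive cells, and your matching estimates suggest that those cells fire more or group their spikes differently. Recording more cultures would only repeat the error.

The effect is known from little material and may not extend to cultures or to your reporter and indicator. You can settle that directly.

1. Choose cultures of the usual age, labelled in the usual way. Hold nearby positive and negative cells in current clamp while you image them.
2. Elicit set numbers of action potentials, including bursts, and exclude sweeps contaminated by spontaneous activity. For every spike number, compare peak ΔF/F, its integral and its decay.
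3. Obtain g by dividing the integral per spike in positive cells by that in negative cells. A value below one means the imaging understates the positive cells' relative firing.
4. If the integral scales about linearly, use: firing ratio = (positive-to-negative ratio of integrated ΔF/F per second) / g. With an imagined g of 0.85, identical signals would correspond to about 18% more spikes. Propagate uncertainty across donor animals, and state a range if no single g fits all spike numbers.
5. Feed the calibration traces to your software at the noise level of your routine recordings. Compare the percentage of known spikes it detects in each class, because its threshold could widen the gap.

For the spontaneous recordings, list transient rate, amplitude, duration and integral as separate outcomes, so that longer events are not overlooked. Before choosing cells for sequencing, record some spontaneous firing electrically to learn whether the reporter marks more spikes or a different pattern.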